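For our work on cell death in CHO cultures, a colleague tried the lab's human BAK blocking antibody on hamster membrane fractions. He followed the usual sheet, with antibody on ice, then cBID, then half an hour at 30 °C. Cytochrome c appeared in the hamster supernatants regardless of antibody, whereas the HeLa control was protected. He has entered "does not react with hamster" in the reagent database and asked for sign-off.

Review: Please change the entry to "inconclusive, pre-incubated on ice only." The HeLa control verifies the antibody stock, but hamster BAK could need warmer conditions to bind. If it was still largely free when cBID arrived, activation could have erased the epitope before the antibody caught up. Repeating the same sheet would reproduce that problem.

The essential addition is a 30 °C binding step before cBID. Give both species 0.1 mg/mL antibody for 30 minutes at that temperature, keeping duplicates on ice. Sample each for a native gel shift, then activate as usual. Carry warmed controls without cBID, plus and minus antibody, to confirm that the membranes retain cytochrome c.

A stronger shift accompanied by less release would justify "inhibits hamster BAK after pre-incubation at 30 °C." Should the block be incomplete, extend the incubation to a binding plateau before increasing the dose. Rescue is not assured, since the precedent is limited and the epitope could be absent. If nothing changes, record no detectable inhibition and list the conditions tried.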